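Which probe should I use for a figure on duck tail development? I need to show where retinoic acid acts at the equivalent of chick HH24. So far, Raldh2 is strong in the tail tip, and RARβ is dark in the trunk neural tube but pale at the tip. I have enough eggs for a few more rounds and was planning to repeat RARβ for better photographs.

Make a duck Crabp2 probe, and test it in the tail tip itself. In late chick tailbuds, RARβ stays faint despite active signalling, while Crabp2, which has DR1/DR2 response elements instead of DR5, reveals the activity. Your dark trunk only proves that the probe works.

Duck may differ, so culture matched tailbuds for 24 hours with vehicle, RAR and RXR antagonists (5 µM) or disulfiram (1-10 µM), taking these chick doses as starting points. Develop the stains together, and use Crabp2 for your figure if inhibition weakens its tip staining.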